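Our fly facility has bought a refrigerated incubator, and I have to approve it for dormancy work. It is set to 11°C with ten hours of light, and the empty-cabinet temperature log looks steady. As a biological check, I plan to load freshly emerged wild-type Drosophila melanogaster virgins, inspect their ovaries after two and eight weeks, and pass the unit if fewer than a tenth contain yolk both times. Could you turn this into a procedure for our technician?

Replace the two pass-or-fail dates with a series that finds when your stock is most deeply arrested. In a working cabinet, about half the females may have yolk at one to two weeks. The share is smallest near three weeks and recovers to about half by six to nine weeks in unbroken cold. Early yolk is probably resorbed, and arrest later weakens. Your proposed rule could therefore reject a good incubator twice.

1. Load virgins within hours of eclosion, with an independent temperature logger beside them, and verify the light timer. If you have a trusted cabinet, run the same stock there too.

2. Allocate at least four independent vials of about ten females to each of weeks 0, 1, 2, 3, 4, 6 and 9. Add spares for losses and controls.

3. Check the technician's scoring on newly emerged females, which should have no yolk, and females given a week at 25°C, which should all have it.

4. Record a fly as positive when even one egg chamber is at stage 8 or above. Also write down the furthest stage reached and any degeneration.

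5. Plot the positive proportion p against time. For n females, its standard error is sqrt(p(1−p)/n). Forty flies give a 95% margin of roughly 15 percentage points near one half, before vial variation, so disregard small wobbles.

6. Move a spare group to 25°C after three weeks. Some mature eggs should appear within a week. Avoid leaving this until week six, when recovery can be slow and incomplete.

7. Base approval on the temperature and lighting records, with a dip in yolk and recovery on warming as supporting evidence. Early or late yolk alone does not show a fault.

Avoid a universal ten percent limit even at week three, because some backgrounds stay well above it. The expected timing has a narrow evidence base, so keep your own curve as the reference and repeat it for each new strain.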